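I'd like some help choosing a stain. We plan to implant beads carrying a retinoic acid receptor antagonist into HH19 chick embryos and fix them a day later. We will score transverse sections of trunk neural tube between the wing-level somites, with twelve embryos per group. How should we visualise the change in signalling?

You will be inferring a signal from a target gene, which misleads wherever responding cells cannot express that particular gene well. At these stages the tailbud is such a place. RARβ is faint there despite active signalling, and one needs Crabp2, verified by inhibition in that tissue. Their different response elements may be responsible.

For your experiment to suffer, the marker would have to be insensitive in the cells you score. But neural tube flanked by somites is exactly where RARβ reports well.

Use standard RARβ in situ hybridisation. Include your normal vehicle beads, develop both groups together, and compare sections at matching axial levels, looking for reduced staining near the antagonist bead.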